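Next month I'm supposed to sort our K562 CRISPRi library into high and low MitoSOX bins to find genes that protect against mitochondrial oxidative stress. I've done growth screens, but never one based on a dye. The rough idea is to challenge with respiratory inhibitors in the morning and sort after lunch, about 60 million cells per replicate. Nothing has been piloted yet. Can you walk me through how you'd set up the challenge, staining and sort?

I'd challenge and stain in staggered batches, and pilot that before committing the library. At 5,000 to 10,000 cells per second, 60 million takes roughly two to three hours plus handling, long enough for MitoSOX drift to influence your bins.

Start with cells carrying nontargeting guides. Try rotenone at 0.1 to 1 µM and antimycin A at 1 to 10 µM for one, two and four hours. In glycolytic cells, several hours of both inhibitors may barely raise MitoSOX unless glucose is removed, probably because it fuels antioxidant defenses. This doesn't hold everywhere, so check your K562 with vehicle and inhibitors, each with and without glucose, using washed cells and dialyzed serum. Choose a clear but submaximal shift with about 90% viability, so knockdowns can move the signal either way. Then hold stained cells on ice and read them every 15 minutes to establish your sorting window. Rehearse once at full scale, since bulk staining can behave differently.

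For the screen, use cells about seven to ten days after transduction. Start with 1 to 2 µM MitoSOX for 20 minutes at 37 °C in warm HBSS, at a fixed 1 to 2 million cells per mL, keeping the inhibitor present. Standard HBSS contains glucose, so use a glucose-free version if your challenge needs withdrawal. Wash, strain and hold cold and dark. Use a far-red viability dye, and check now that your CRISPRi constructs don't carry mCherry or another overlapping red marker.

Gate live, guide-positive singlets and collect the top and bottom 20 to 25% of each batch into medium with serum. Draw the bins against forward scatter so you aren't just sorting by size. Aim for at least 300 cells per guide per bin. After losses, 60 million supports roughly 30,000 guides, so a genome-wide library needs more cells or splitting into sublibraries. Run two or three replicates, saving unsorted input, and include a vehicle sort in the same medium to identify effects specific to the challenge.

Guides against protective genes should enrich in the high bin. Retest hits individually with TMRM, a mitochondrial mass measurement and an independent oxidant sensor, since altered dye uptake will also score. If the pilot signal won't hold steady, a survival screen under the same inhibitors is a good fallback, though less specific for oxidants.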